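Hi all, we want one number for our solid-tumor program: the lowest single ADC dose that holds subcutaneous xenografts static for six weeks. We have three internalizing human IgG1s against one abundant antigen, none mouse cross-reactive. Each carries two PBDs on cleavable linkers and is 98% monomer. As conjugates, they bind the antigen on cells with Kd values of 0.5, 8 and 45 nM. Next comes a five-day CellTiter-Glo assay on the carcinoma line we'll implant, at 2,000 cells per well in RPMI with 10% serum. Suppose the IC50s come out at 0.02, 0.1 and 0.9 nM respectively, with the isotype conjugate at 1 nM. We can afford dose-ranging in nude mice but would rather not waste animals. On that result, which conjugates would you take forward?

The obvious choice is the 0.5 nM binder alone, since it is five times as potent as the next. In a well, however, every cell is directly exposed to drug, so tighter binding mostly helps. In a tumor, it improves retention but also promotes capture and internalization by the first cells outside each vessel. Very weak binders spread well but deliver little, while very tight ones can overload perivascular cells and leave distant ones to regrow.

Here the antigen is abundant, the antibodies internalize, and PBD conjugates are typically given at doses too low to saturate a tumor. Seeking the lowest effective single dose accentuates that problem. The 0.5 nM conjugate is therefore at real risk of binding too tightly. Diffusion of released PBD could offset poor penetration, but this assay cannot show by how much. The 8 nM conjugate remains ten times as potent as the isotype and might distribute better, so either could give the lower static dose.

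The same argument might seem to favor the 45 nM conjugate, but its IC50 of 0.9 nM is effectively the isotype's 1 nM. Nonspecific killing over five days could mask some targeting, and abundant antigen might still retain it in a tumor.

The match counts against it only if the assay gave it a chance to do better. Assuming simple equilibrium binding, occupancy is the concentration divided by the sum of concentration and Kd. At 1 nM, where the isotype already halves viability, the weakest binder occupies 1/46 of the antigen, or about 2%. The other two occupy about 4% and 1% at their own IC50s. A 45 nM conjugate that delivered payload just as well once bound would therefore need roughly the concentration at which nonspecific killing takes over. A useful conjugate and a useless one could both give this result.

That leaves no sound reason to exclude it, and the penetration argument applies to it at least as much as to the 8 nM binder. Whether wider spread outweighs weaker retention is something only the tumors can show.

Take all three forward. Compare small groups at matched single doses, stepping down about threefold until the candidates separate, and include the isotype conjugate to establish that control depends on the antigen. Follow regrowth for the full six weeks. Confidence is high that these IC50s cannot eliminate the 45 nM conjugate, although which candidate gives the lowest static dose remains open.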